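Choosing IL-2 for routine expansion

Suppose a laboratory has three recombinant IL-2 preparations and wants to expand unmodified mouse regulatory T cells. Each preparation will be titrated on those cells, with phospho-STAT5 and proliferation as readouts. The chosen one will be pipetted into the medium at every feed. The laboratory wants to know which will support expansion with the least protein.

Potency in solution can mislead when a cytokine is to be fused to its receptor, because a weak ligand can then sustain cells better than a strong one. Such fusions have to be compared directly during cytokine withdrawal. Here the IL-2 is added to the medium, in the same form in which it is assayed, so the titration is the right guide. Fit each dose–response curve, compare the half-maximal concentrations and check the plateaus. Choose the preparation that gives the required proliferation at the lowest concentration, and dose from its curve.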